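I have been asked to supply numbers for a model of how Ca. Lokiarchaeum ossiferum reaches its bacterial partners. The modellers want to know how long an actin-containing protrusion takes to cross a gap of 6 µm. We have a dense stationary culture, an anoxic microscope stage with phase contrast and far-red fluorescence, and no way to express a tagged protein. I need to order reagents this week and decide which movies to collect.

Crossing time is distance divided by growth speed, so anything that slows growth goes straight into their model.

First I need to see actin. My instinct is to order FastAct_X because it suits rapid turnover in eukaryotes, but that advantage does not carry over. Like SiR-actin, it barely stains this archaeon. I will order the original SPY650-FastAct, which labels both bodies and moving protrusions.

I will dilute it 1:1,000 into the culture, seal an uncoated glass chamber anaerobically, and wait at least three hours. Then I can film near 22 °C under anoxic gas, exciting at 640 nm every 20 seconds.

Can those movies supply the speed too? No, because the stain roughly halves it, which would double my crossing time. That factor rests on little data, so I should not simply correct by two. I will film an unstained aliquot by phase contrast, align on the cell bodies, and read length change per minute from kymographs. The modellers get 6 µm divided by that speed, assuming uninterrupted growth, plus stained images showing where actin lies.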